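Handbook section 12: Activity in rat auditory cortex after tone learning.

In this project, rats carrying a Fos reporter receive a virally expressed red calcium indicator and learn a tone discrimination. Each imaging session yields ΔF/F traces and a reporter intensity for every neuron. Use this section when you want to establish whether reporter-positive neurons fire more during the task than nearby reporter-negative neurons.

Sorting by Fos may also sort by fluorescence per spike. In mouse CA1 slices, induced pyramidal cells have smaller spike-evoked transients, so equal inferred rates there suggest extra or differently patterned Fos-high firing. That evidence is narrow and cannot be assumed for rat cortex or our indicator, so test it.

1. Patch and image neighbouring positive and negative cells using our virus, because the calibration must match the preparation.
2. Drive counted spikes and bursts in current clamp, comparing peak, integral and decay. Similar decay and electrical properties can conceal unequal signal sizes.
3. Divide the positive cells' integral per spike by the negative cells' value to obtain g, which measures the bias.
4. Divide the task's positive-to-negative ratio of integrated ΔF/F per second by g to estimate relative firing, with uncertainty across rats. This assumes linearity, so quote a range if g depends on spike count.
5. Compare each group's spike recovery from calibration traces at in vivo noise, because thresholds penalise small responses.
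6. Tabulate transient rate, amplitude, duration and integral, since counts alone miss longer events.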